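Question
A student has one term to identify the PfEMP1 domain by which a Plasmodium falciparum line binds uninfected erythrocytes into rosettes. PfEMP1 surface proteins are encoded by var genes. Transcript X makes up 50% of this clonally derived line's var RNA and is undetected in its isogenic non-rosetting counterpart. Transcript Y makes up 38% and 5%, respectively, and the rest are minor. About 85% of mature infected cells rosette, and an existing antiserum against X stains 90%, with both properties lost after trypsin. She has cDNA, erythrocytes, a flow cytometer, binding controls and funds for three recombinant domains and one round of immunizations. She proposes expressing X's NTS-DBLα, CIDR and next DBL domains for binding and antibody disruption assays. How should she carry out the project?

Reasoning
The proposal depends on X being the adhesin. It is the leading transcript, is absent from the non-rosetting counterpart, and its antiserum stains most cells. With 90% stained and 85% rosetting, at least 75% of mature infected cells must do both.

One alternative is that Y marks a separate subpopulation responsible for the rosettes. If each cell expresses one var gene and RNA roughly tracks cell numbers, 38% is too few to account for 85% rosetting. However, the same reasoning predicts only about 50% staining for X, against the 90% observed. RNA may simply be a poor guide to surface protein, but the antiserum could also recognize Y, or many cells could display both proteins. Single var expression is the usual rule, though it is not guaranteed in a cultured line. Under either of those explanations Y could be the adhesin, and its nearly eightfold enrichment fits that possibility. Its 5% share in the counterpart does not exclude it, and trypsin sensitivity cannot distinguish two PfEMP1 proteins.

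Another concern is the choice of domains. From existing knowledge of rosetting variants, erythrocyte binding usually lies in the N-terminal NTS-DBLα, so there is little reason to search further along the protein. That also makes X's third domain a less valuable purchase than the equivalent head domain of Y. A non-PfEMP1 adhesin remains possible, but nothing stated favours one.

X is still the likelier candidate, but ordering all three constructs from it risks ending the term with negative results that cannot separate the wrong gene from misfolded protein. Including Y costs only the least promising construct.

The student should therefore express NTS-DBLα from X, NTS-DBLα from Y, and the CIDR of X. She should compare their erythrocyte binding by flow cytometry with her controls, then use the single immunization round to raise separate sera and test rosette disruption against preimmune serum. The domain to name is the one that both binds and elicits disrupting antibodies, and the expected answer, held with moderate confidence, is the NTS-DBLα of X.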